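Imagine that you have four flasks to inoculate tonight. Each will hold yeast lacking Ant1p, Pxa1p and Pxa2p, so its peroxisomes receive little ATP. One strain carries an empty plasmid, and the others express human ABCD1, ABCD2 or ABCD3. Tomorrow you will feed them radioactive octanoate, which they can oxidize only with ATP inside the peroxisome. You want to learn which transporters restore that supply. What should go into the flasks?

Give them ethanol, with no added fatty acid. You may have thought of oleate, our classic peroxisome inducer. But cells convert it to oleoyl-CoA, a favoured cargo of ABCD2 and ABCD3, and that cargo appears to crowd out ATP. ABCD1 prefers longer chains and still works, so you could wrongly conclude that it alone is active. Ethanol preserves enough β-oxidation to test all three.

Use a promoter that works without oleate, such as CTA1. Preculture for at least a day in selective 0.5% glucose, then grow overnight at 28°C in 2% ethanol medium. Remember that Tween 80 is an oleate ester and must stay out. Wash the cells, give them 10 µM labelled octanoate for an hour in sealed vials, acidify, and trap the CO₂. Add labelled CO₂ to acid-soluble products, divide by time and cell number, and compare with the empty plasmid.

Competition remains an inference, and carbon source also changes expression. Test it by adding oleate back, which should reduce the ABCD2 and ABCD3 gains, and confirm positives with a peroxisomal ATP sensor.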